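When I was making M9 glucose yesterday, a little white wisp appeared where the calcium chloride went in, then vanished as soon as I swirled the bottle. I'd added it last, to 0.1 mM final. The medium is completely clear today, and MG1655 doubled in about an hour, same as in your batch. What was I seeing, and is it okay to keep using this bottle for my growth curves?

You were almost certainly seeing a little calcium phosphate, and the bottle is fine to use. Where the concentrated calcium chloride met the phosphate in the M9, it briefly exceeded its solubility, then redissolved as you swirled and diluted it.

A final concentration of 0.1 mM is standard, and clear medium with a doubling time of about an hour is just what you'd expect for MG1655 on glucose at 37 °C, so carry on with your growth curves.

Next time, add the calcium dropwise while swirling, with the medium at room temperature and close to its final volume. You'd only need to remake a batch if it stayed cloudy or developed a sediment.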